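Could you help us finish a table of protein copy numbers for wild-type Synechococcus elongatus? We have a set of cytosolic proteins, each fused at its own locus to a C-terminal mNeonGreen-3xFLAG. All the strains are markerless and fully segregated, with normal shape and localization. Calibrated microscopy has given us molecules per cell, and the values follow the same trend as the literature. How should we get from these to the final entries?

Plan on doubling the counts. This tag tends to roughly halve protein abundance in S. elongatus, so direct entries would probably run low. A shared loss leaves your trend intact, and calibration cannot detect it.

Calculate each entry as the tagged count divided by r, the tagged-to-wild-type ratio, starting with r = 0.5.

That default has limited support, so check several unrelated proteins by mass spectrometry, comparing native peptides in about four matched cultures per strain, including wild type. Adopt a common factor for the final table only if their ratios agree.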